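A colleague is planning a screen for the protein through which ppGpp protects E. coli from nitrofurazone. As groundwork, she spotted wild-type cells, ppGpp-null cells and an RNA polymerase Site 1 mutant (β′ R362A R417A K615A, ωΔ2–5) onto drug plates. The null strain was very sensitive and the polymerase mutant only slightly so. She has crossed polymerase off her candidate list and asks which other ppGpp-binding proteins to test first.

Put the screen on hold and repeat the plates with β′ K615A I619A D622A Q623A, leaving ω intact. Her present allele was designed from low-resolution structures and mainly removes phosphate contacts. Most of the guanine pocket survives, so ppGpp may still bind, although that explanation is unproven. The replacement removes guanine packing and recognition, and it brings cells close to ppGpp-null sensitivity. She may have crossed off the main target.

Before interpreting the new plates, she should titrate purified wild-type and mutant elongation complexes against 0.1 µM radiolabeled ppGpp and spot them onto nitrocellulose. Expect a wild-type Kd of roughly 17 µM and pocket-mutant binding too weak to fit. Affinities will be approximate because complexes can precipitate above 12.5 µM.

She should also put the pocket mutation into the ppGpp-null background, since it slightly alters elongation by itself. At doses that leave measurable survival, it should add no sensitivity. Only a reproducible gap between the pocket mutant and the null would then justify the screen, which should use the pocket mutant as its parent.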